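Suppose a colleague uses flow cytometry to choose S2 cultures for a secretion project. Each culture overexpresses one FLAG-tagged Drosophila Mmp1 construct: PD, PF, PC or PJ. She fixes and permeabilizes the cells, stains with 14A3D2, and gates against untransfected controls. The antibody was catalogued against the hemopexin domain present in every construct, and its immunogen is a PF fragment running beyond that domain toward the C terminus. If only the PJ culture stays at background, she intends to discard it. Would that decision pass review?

First establish which constructs the antibody recognizes, using the whole immunogen as the guide. An antibody can bind any part of its immunogen, and this one extends into an alternatively spliced tail. On reducing blots and in fixed-cell staining of tagged proteins overexpressed in S2 cells, 14A3D2 detects PF and PC but misses PJ. She should expect the same gap when a cytometer reads the stain, and confirm it with the tag.

Her construct list should be grouped by protein sequence and each group aligned with the immunogen. PD and PF collapse into one complete match. PC and PJ are partial matches with opposite outcomes, which shows why alignment alone cannot settle such cases. Calling the antibody PF-specific would also be wrong. The epitope probably lies in the stretch of tail that PF and PC share.

Since the isoforms are already expressed separately, she can costain with rabbit anti-FLAG in another channel. Tag-only cells indicate expressed but unrecognized protein, which a common-domain antibody can confirm. She should keep the PJ culture and select cultures using an antibody raised entirely against shared sequence.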